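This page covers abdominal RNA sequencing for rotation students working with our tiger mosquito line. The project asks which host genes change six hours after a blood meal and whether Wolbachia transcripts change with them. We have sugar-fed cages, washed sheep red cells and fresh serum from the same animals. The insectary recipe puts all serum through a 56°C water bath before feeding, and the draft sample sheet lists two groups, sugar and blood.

1. Keep half of each animal's serum out of the bath. Heating is a treatment that can alter hundreds of host genes and hide a Wolbachia response.
2. Heat the remainder for 30 minutes, then combine each portion 1:1 with identical cells, so only heating differs.
3. Run sugar, heated and unheated groups together, so feeding day cannot explain differences.
4. Base claims about blood on unheated versus sugar, since that comes closest to a bite.
5. Estimate unheated versus heated too, because the evidence is narrow and the effect may differ in our line.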